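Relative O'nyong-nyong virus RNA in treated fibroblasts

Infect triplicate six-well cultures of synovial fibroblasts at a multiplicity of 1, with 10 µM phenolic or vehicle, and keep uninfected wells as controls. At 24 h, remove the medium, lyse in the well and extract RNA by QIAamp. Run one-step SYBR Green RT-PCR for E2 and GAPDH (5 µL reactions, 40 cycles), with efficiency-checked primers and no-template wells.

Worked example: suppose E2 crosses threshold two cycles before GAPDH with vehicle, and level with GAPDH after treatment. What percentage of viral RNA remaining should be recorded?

The calculation compares E2 with GAPDH in each condition. The difference in threshold cycle is −2 with vehicle and 0 after treatment, giving a ΔΔCt of +2, or a fourfold fall at near-perfect efficiency.

Carryover between samples could add E2 signal, but the target is abundant. GAPDH mRNA is present at very roughly a thousand copies per cell, so E2 is on the order of thousands per cell with vehicle and a thousand after treatment. Transferring a generous 0.1% of a vehicle sample into a treated one would move 25% to only about 25.1%. Shifting the result by five points would take about 5% transfer, far beyond ordinary aerosol contamination. Contamination on that scale, including stray amplicon, should also show in the uninfected or no-template wells.

Leftover inoculum is another possible source, since no wash is specified. At a multiplicity of 1, there might be roughly 100 to 1,000 input genomes per cell. Removing the medium leaves perhaps 1–2% of the free material, or about 1 to 20 copies per cell. Adsorbed particles add some, but replication over 24 hours, producing both genomic and subgenomic E2-containing RNA, should dominate.

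Saturation is also unlikely to distort the ratio. A well of a few hundred thousand fibroblasts yields a few micrograms of RNA, within ordinary silica column capacity, and modest losses affect both transcripts similarly. Both targets should cross threshold at roughly cycles 15 to 25, before reagents run short even in 5 µL, so the plateau by cycle 40 is irrelevant. An efficiency of 90% instead of 100% would change the answer only to about 28%.

The value to record is 100 × 2^(−2), or 25% of viral RNA remaining relative to vehicle after normalisation to GAPDH, which is a 75% reduction.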